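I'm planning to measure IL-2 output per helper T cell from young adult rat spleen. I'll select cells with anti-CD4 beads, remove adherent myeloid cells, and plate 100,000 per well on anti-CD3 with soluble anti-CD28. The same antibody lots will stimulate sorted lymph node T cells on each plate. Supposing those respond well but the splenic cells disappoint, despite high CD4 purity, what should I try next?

Best answer: Most people would suspect the stimulating antibodies, but a good lymph node response on the same plate would clear them.

Notice instead that one marker both selects your cells and certifies their purity. If another lineage shares it in this tissue, that lineage passes both tests, and the intended cells are overcounted. Developmental biologists meet this in sex-reversing mouse gonads, where a staining rule for ovarian granulosa cells also admits a separate population, so that an additional identifier is needed.

In your wells, any CD4-bearing cell without a T-cell receptor would count toward the 100,000 but couldn't respond to anti-CD3. Output per cell would read low, and you might conclude that splenic helpers are sluggish.

Rat spleen has plenty of such cells. Most of its marginal zone B cells carry CD4, unlike those of mice, and nearly half are about as bright as T cells. Expect your beads to collect them and leave follicular B cells behind.

So next, stain the selected fraction for CD3, CD45RA and HIS57. Marginal zone contaminants should appear as CD3-negative, CD45RA-positive, HIS57-bright cells. If they are there, remove B cells before the CD4 selection, or sort CD4-positive cells lacking B-cell and myeloid markers. Verify CD3 on an aliquot, and plate equal numbers of confirmed T cells.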